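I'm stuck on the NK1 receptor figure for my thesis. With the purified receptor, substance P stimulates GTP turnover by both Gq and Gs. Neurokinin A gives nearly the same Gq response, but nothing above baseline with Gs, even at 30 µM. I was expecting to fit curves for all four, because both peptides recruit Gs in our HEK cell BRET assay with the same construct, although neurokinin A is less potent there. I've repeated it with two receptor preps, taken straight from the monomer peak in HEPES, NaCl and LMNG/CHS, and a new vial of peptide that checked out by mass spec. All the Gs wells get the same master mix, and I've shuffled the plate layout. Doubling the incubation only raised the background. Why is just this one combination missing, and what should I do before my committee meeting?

Most likely, detergent is exaggerating a real preference. Neurokinin A favors Gq over Gs at NK1, but your BRET shows that it can recruit Gs in a membrane. Even in LMNG/CHS, one ligand and G protein pairing can disappear while the others survive. The mechanism is uncertain: micelles may shift the receptor's active states, or weak coupling may fall below background without a membrane to concentrate receptor and Gs. Your repeats have covered the likely technical faults, but all share the same detergent, and more peptide or time is unlikely to help.

Before the meeting, I would do the following:

1. Repeat all four combinations in lipid, with the same prep in detergent alongside and no-agonist baselines for each. Use nanodiscs containing anionic lipid, such as 3:2 POPC:POPG, or try 12% bicelles of 2.8:1 DMPC:CHAPSO for a quicker test. Recovery would show that the loss depends on the environment. If it stays missing, remember that your BRET measures recruitment, and check Gs activation in cells with cAMP.
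2. Plot all four datasets, fit three, and label neurokinin A with Gs as "no detectable response up to 30 µM in LMNG/CHS", without an EC50. Show the BRET alongside.
3. Titrate neurokinin A against an EC80 of substance P in the Gs assay. Inhibition would show that it occupies the receptor but activates Gs poorly in detergent, giving you positive evidence from one plate.
4. Try three- to fivefold more receptor at the original incubation time, with matched detergent and no-agonist controls, to reveal any small response.

If time is short, the lipid comparison can be a proposed experiment, but do it before attributing the missing response to ligand bias in your thesis.

You can already tell your committee that neurokinin A nearly matches substance P at Gq, while any Gs activation is below your detection limit in LMNG/CHS, which may reflect the missing bilayer.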